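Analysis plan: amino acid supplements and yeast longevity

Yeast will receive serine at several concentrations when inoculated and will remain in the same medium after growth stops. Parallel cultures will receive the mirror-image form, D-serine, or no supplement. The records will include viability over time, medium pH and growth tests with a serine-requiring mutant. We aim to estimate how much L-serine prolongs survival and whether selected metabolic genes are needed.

These survival curves arise from everything a supplement does, including effects unrelated to nutrition or pH. D-serine can extend lifespan at 10–30 mM, less than L-serine, while appearing inactive at 5 mM. Failed growth rescue and unchanged pH therefore cannot qualify it as the baseline.

At every dose, we will estimate mean lifespan differences with confidence intervals: L minus untreated for total benefit, D minus untreated for control activity, and L minus D for stereospecific advantage. We will repeat these within each mutant. Because existing evidence is narrow, we will establish our own threshold.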